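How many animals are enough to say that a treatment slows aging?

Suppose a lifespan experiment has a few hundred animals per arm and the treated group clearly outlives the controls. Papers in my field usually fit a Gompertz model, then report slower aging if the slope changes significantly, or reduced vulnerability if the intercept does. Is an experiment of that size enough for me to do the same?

No number of animals makes one cohort enough. More animals tighten the intervals for that cohort without telling you how the next would differ. In h(t) = a·exp(bt), a higher a with a lower b can give a similar overall benefit, so the timing of early deaths can decide which parameter gets the credit. Even an overwhelmingly significant slope effect can fade in a repeat that reproduces the hazard ratio.

Report longer survival, supported by the curves and a Cox model. Add a and the doubling time, ln(2)/b, with intervals, measuring time from the start of treatment. To probe fragility, overlay the fit on the Kaplan–Meier plot, refit with delayed entry, and refit with the longest lives censored. These are unvalidated precautions, and passing them does not replace replication.

To classify the treatment, run an independent cohort and fit it on its own. Compare treatment effects on slope with z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), then compare baseline effects likewise. Require similar direction and size.

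How often classifications fail is unclear, because the evidence is narrow and cannot separate husbandry effects from fitting artifacts.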